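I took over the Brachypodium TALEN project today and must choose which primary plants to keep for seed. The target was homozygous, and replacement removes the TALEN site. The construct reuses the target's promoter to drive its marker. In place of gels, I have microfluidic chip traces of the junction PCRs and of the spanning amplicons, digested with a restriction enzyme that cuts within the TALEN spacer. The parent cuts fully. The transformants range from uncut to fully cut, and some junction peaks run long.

I should advance the uncut plants with any junction peak first, long ones included. Losing both sites probably means the TALENs cut hard and early, which favours heritable replacement, and a long junction may just mean end joining on one side.

The half-cut plants with perfect junctions tempt me, but this donor can build that junction itself and land elsewhere, and their changes may miss the germline. They get leftover space.

Support for this ranking is slim, and mutations alone can cause resistance, so I will genotype about twelve selfed offspring per plant.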